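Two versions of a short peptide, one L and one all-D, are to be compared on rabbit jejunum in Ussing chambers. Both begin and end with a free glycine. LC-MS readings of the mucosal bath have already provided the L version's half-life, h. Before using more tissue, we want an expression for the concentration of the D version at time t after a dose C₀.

Bath concentrations fall as brush-border enzymes remove terminal residues. At low concentrations, dC/dt = −kC, so C = C₀ × 2^(−t/h).

Setting k to zero for the D version fails because achiral glycine remains cleavable beside D-residues. Provisionally halve k instead, giving C = C₀ × 2^(−t/(2h)). At t = 4h, only a quarter remains.

Since k sums cleavage at two ends that may slow unequally, the dominant product can switch. Measure both singly trimmed products and the doubly trimmed one. Support for halving is sparse and inconsistent across laboratories, so verify k in a pilot.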